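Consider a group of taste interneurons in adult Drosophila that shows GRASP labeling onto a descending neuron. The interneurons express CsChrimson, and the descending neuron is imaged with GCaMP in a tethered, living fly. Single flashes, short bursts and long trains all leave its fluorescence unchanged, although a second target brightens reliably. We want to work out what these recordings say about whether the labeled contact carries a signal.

Repeat the stimulation while imaging the dendrites, after 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626. The reason follows from how the signal arises.

As a rough model, let E be evoked excitation, I inhibition, and T the threshold for detectable calcium entry. The response then scales as R = max(0, E − I − T).

Observing R = 0 implies only that E ≤ I + T, which does not require E = 0. Changing the pulses varies E, but E has a ceiling, and stronger stimulation may also recruit more I. The second target shows that the light works but does not measure I here.

We must therefore lower I. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, and CGP54626 blocks GABA-B receptors. Imaging at the contact catches signals that may fade before the axon.

Lowering I also adds spontaneous activity, even when E = 0. Hence a response must be stimulus-locked and absent from equally drugged flies lacking retinal.

Such a response, reported beside the drug-free result, supports a suppressed pathway, though not necessarily a direct one. The doses rest on one connection, and continued silence remains inconclusive.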